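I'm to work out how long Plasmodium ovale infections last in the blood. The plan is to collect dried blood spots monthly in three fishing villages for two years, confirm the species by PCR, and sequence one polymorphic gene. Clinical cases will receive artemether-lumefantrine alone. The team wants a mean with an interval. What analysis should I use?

What bothers me is that the marker will look the same whether an infection stays or leaves and comes back. With only occasional snapshots, any fitted model has to supply the boundaries between episodes, and it may consistently supply too many or too few.

Ovale is understood to relapse from the liver, this treatment leaves dormant stages alone, and a relapse could match at our one gene. In vivax, single-locus relapse models tend to chop long infections into short ones, so duration and time to relapse both come out low. I can only suspect the same for ovale, whose relapse pattern may differ. If it holds, I'd be calling a persistent parasite short-lived.

I'll fit hidden histories with acquisition, imperfect detection, Weibull durations, relapse and liver clearance, allowing for treatment. Then I'll simulate monthly sampling with known means up to several times my estimate, varying shape, detectability and relapse rate, and refit under the same priors. If long durations are recovered, I can quote the interval normally. Otherwise I'll present the mean as a probable lower bound, say that the truth could be much longer, and flag relapse frequency as probably overstated.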